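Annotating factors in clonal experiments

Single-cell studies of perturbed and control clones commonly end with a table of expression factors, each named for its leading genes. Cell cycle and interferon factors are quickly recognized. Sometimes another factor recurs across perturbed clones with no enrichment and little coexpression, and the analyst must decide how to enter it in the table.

Enrichment looks for shared biology, so it can miss a factor whose cells each deviate differently. Before writing "residual," shuffle every gene independently across cells and refit. Ask whether the real factor's top cells are less alike than those of null factors, and whether its usage better tracks within-clone dispersion. Control for depth and treatment arm, and seek independent evidence, such as accessibility entropy. Agreement supports an axis of transcriptional variability, which may recur with different genes. Evidence for this interpretation comes from one regulator in pancreatic cancer lines, so test each new case.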